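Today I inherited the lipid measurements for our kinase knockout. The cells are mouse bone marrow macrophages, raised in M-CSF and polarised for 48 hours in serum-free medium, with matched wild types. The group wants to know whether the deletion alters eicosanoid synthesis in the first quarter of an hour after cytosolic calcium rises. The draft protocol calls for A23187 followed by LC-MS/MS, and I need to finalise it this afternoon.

These are the cells in which ionophore can give a misleadingly small picture of overall capacity. If I wanted the broadest COX and 5-, 12- and 15-LOX profile from one stimulus, I would choose 3 hours with 1% v/v sterile-filtered Staphylococcus aureus-conditioned medium, which usually yields considerably more. Even then I'd test it here, because experience elsewhere is inconsistent.

Our question, though, concerns the minutes following a calcium rise. A23187 produces exactly that event. Hours of exposure to mixed bacterial factors would allow other signalling and changes in enzyme expression to contribute, and I couldn't assign a genotype difference to the immediate calcium response.

So the draft stands. I'll use 2.5 µM A23187 for 15 minutes at 37 °C in PBS containing 1 mM calcium chloride, with matching solvent wells. I'll stagger additions to keep the timing exact and quench in ice-cold methanol spiked with deuterated standards. After confirming which products are quantifiable above vehicle, I'll compare amounts per milligram of protein between animals of the same sex.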